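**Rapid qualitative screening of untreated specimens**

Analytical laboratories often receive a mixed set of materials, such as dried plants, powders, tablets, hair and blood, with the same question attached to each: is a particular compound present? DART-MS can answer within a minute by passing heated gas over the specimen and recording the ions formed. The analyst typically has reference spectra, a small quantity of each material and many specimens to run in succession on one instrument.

The most important decision is to put porous paper between specimen and inlet. Direct exposure on forceps, a spatula or mesh lets material travel into the instrument and appear in later spectra. Powders are only the most visible offenders. Dried leaves can burn and fragment, and a bare tablet can leave carryover comparable to its own signal. Paper traps the material but transmits the compounds desorbed from it.

Using gloved hands, make a cone by twice halving a 7 cm disc of 80 g/m² qualitative cellulose filter paper. Place the specimen at the apex, or pipette blood there. Press the cone closed in a holder, using neither glue nor staples. A windowed, printed plastic frame serves well, but ordinary clamps remain unproven.

Position the source outlet 3 cm from the inlet. The apex must lie on the central gas axis and the holder outside the stream, with a height stop keeping successive cones aligned. Work in positive mode with 3 L/min of helium, beginning as follows.

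| Material | Load | Gas (°C) | Grid (V) | Exposure (s) |
|---|---|---|---|---|
| Dried leaf | 10 mg | 350 | 50 | 30 |
| Powder | 20 mg | 200 | 350 | 30 |
| Tablet | Whole | 300 | 350 | 30 |
| Hair | 5 mg | 350 | 50 | 30 |
| Blood | 5 µL | 350 | 50 | 48 |

Refine height and temperature on triplicates of a typical specimen until even the weakest target stays above a signal-to-noise ratio of 3. Paper and specimen may deteriorate above 400 °C or after a minute.

Measure an empty mounted cone for each setting. It should add no dominant ions, although ambient signals near m/z 114.091, 149.023 and 279.159 are usual. After intense samples, measure another and look for deposits and scorching. Such checks are necessary because experience is confined to one instrument and rests largely on visual inspection.

Enclosure can cost weak ions roughly two thirds of their signal-to-noise ratio. In blood, expect to see drugs at a few micrograms per millilitre and to miss most at a tenth of a microgram per millilitre. Trace detection and quantification call for extraction and LC-MS/MS.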